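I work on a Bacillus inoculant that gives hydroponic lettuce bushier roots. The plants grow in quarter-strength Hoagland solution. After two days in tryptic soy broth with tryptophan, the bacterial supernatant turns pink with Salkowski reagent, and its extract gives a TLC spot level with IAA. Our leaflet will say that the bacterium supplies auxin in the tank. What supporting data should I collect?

Above all, repeat the measurement in your Hoagland solution, with soy broth alongside. Production in rich medium shows only capacity. Trichoderma can branch roots on dilute plant medium without making detectable IAA in it, even when fed tryptophan. Whether your bacterium behaves similarly needs checking.

Set up each medium with and without tryptophan, plus sterile blanks. If the cells need carbon in Hoagland solution, add a little and record growth, so that starvation does not explain a negative. Acidify the filtrates to pH 3 and extract with ethyl acetate away from light. Spike one blank with IAA to check recovery.

Pink supernatant can reflect other indoles, and different compounds can share a TLC position. Stain the plate with van Urk and Salkowski reagents (1:3) and heat at 90°C for seven minutes. Look for the standard's colour and a stronger spot with tryptophan. Then see whether 24 hours in extract activates Arabidopsis DR5::GUS, using solvent and IAA controls.

Should only broth succeed, leave the claim out. Mass spectrometry of planted tank solution, with and without bacteria, could still reveal small or root-dependent amounts.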